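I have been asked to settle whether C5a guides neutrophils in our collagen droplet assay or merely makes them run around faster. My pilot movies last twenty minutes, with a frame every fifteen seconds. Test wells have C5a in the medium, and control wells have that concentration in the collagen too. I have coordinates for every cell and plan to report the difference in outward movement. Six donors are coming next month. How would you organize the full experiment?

That difference could understate guidance, or even suggest there is none. Your control may retain a weak outward gradient if collagen adsorbs attractant, so subtracting its drift can discard real chemotaxis. A drift of 0.5 µm/min would cost a tenth of a 5 µm/min response and half of a 1 µm/min response. Changing the reference matters most.

1. Give every donor four conditions: C5a in the medium only (gradient), nowhere (baseline), in both compartments (uniform), and in the collagen only (reversed).
2. Fix one analysis window from your pilots. Outward movement can peak around five minutes and fade after ten.
3. Keep your frame interval everywhere, and track embedded stationary beads. Jitter inflates speed at short intervals, while long intervals miss turns.
4. With r as distance from the droplet center, compute v = mean[r(t+Δt) − r(t)]/Δt and s = mean(step length)/Δt for each frame. The chemotactic index is v/s.
5. Confirm that baseline v is close to zero, then report v(gradient) − v(baseline) as chemotaxis, with a confidence interval across donors.
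6. Report s(uniform) − s(baseline) as chemokinesis.
7. Check that reversed v is negative. Its magnitude need not match, because those cells have a different exposure history.
8. Rotate stimulated tracks randomly about their starting points, staying away from the rim, and recompute v many times. Observed v should exceed this distribution. This checks for artifacts that sluggish baseline cells cannot reveal.
9. List v(uniform) on its own. If it is positive, your planned difference is conservative, and a null result cannot rule out guidance.

Evidence for this drift is sparse and concerns IL-8 and fMLP. Adsorption is untested, and consumption by cells or edge effects might contribute, so measure it with C5a. Your subtraction remains reasonable if you find no drift or verify that free C5a is uniform.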